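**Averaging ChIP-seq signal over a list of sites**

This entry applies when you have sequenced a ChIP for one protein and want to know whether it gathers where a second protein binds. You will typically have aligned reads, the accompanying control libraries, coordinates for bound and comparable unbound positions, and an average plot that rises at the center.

Always judge the rise against matched input.

1. Plot input at bound and unbound positions, because chromatin alone can double or triple coverage despite mappability correction, flat IgG and flat unbound profiles.
2. Divide bound ChIP/input by unbound ChIP/input to cancel this bias, and run Fisher's exact test on each bin's four counts. Ratios near one show no detectable enrichment.
3. Look for an input dip, since it inflates the ratio.
4. Require independent confirmation, or signal loss with the same antibody in knockout or untagged cells, because active promoters and highly transcribed genes can exceed input without occupancy.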